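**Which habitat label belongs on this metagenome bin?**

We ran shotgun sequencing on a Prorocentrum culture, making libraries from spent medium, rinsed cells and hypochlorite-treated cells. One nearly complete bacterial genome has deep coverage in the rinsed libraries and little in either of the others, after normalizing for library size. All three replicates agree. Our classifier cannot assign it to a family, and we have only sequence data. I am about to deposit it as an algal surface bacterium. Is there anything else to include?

Change the label to "closely associated with Prorocentrum, location unresolved," and supply the coverage for each fraction.

Shotgun reads depend on the DNA that survives washing, just as amplicons do. Your drop fits surface attachment, but it also fits an intracellular bacterium with a plentiful extracellular form, or bleach damaging DNA within the host. Mention all three, because replication cannot separate them. The last is unproven, and the coverage ratio cannot be converted into an internal proportion.

To go further, build a tree from the bin's conserved genes. Placement within an obligately intracellular group would favor internal replication. Check 18S sequences for another eukaryote that might host it.

Then design a probe against its 16S rRNA for fluorescence in situ hybridization, with an antisense control. Inspect orthogonal confocal sections of rinsed cells to distinguish internal signal from signal on the wall. Cover many cells and several growth phases, since a well-covered genome can come from a minority of hosts. Confirm by transmission electron microscopy if possible, and update the record afterward.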